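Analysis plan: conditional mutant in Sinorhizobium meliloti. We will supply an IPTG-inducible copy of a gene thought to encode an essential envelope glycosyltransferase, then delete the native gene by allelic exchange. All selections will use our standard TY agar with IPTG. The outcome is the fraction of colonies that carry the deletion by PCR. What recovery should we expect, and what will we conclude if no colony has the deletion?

Every selection in this design uses one medium, so an absence of deletions could reflect the plates as well as the gene. In Caulobacter crescentus, strains with engineered expression of the envelope enzyme OpgH can fail to be recovered on complex medium yet be obtainable on minimal medium, although the finished strains grow in the complex one. That observation is unquantified and unexplained. For Sinorhizobium it is only a risk, and it predicts neither a yield nor a better medium.

The design is therefore amended as follows.

1. Divide the construction between TY and a defined medium that supports the parent.
2. Carry a neutral deletion through the same procedure on both, with identical IPTG and selection.
3. Allow time for slow colonies, then genotype about 24 per medium.
4. Report verified deletions over colonies tested, separately for each medium and construct.

If the control also fails, we will troubleshoot the procedure. If only the control is recovered, we will check complementation and construct toxicity. We will keep TY if it gives verified clones at the expected frequency, and adopt the defined medium if it reproducibly improves recovery.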